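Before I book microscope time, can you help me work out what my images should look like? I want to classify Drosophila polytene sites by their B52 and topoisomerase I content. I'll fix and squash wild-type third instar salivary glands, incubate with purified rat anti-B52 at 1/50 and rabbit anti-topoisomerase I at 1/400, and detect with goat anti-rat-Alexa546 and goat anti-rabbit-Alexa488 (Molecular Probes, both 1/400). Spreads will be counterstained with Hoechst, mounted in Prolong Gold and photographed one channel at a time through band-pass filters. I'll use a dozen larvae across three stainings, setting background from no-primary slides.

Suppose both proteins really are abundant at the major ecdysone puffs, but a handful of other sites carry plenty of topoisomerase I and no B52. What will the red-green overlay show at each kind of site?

The overlay depends on each colour reporting only its own protein: Alexa546, displayed red, for B52, and Alexa488, displayed green, for topoisomerase I.

The main way this could fail is if the anti-rat secondary also bound the rabbit primary, adding red wherever there is topoisomerase I. To turn a green site yellow, however, that binding would have to approach the genuine B52 signal. Rat and rabbit IgGs are readily distinguished, and cross-reaction is usually weak, especially with cross-adsorbed secondaries. No-primary slides would not reveal it, although omitting only anti-B52 would. Leakage of Alexa488 into the red image should also be slight with separate exposures through band-pass filters.

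The major ecdysone puffs should therefore appear yellow, shading towards orange or yellow-green according to staining intensity and display scaling. The handful of sites with topoisomerase I but no B52 should appear green, with red near background. Classification is best made from the separate background-subtracted channels, using Hoechst to identify the bands.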